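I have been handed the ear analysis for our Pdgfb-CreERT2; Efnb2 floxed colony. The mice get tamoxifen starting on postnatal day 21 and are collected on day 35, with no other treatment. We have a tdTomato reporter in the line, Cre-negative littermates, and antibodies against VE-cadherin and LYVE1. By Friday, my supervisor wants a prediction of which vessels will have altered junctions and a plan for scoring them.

Most people would start by marking where Cre acts and predicting damage there alone. That would give me abnormal collectors and normal capillaries. But capillaries discharge into those collectors, and severe collector damage can unsettle their buttons within our two-week window. I therefore predict disrupted collector junctions plus irregular capillary VE-cadherin. I have no grounds to predict orderly zippers. Dermal blood vessels should keep normal junctions despite being targeted.

First, I will map tdTomato in ears induced at day 21. For each segment, I will note whether it recombined and whether it feeds a damaged vessel.

My most important choice is the baseline. It must be the matching segment in tamoxifen-treated littermates, since a tomato-negative capillary in a mutant may already be affected.

I will identify segments by blind ends, valves and position, because mutant collectors can turn on LYVE1. Collector junctions will be classed as linear, thick or reticular, jagged, or discontinuous, with fractions compared per mouse. Buttons are normally discontinuous, so there I will measure length, spacing and orientation against control ranges.

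This driver also tests autonomy. If spared capillaries are abnormal, the same defect after pan-lymphatic deletion would not prove that they need their own Efnb2. That claim would take sparse or capillary-restricted deletion with healthy collectors. If they are normal despite severe collector damage, the indirect route becomes less likely.

To check an indirect explanation, I will confirm that the abnormal cells are unrecombined, collect earlier ears to see whether collectors deteriorate first, and test drainage with an intradermal tracer.

On Friday I should mention that the capillary prediction rests on images of juvenile ear skin. I cannot say what fraction of buttons will change, and impaired flow is a plausible cause that has not been measured.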